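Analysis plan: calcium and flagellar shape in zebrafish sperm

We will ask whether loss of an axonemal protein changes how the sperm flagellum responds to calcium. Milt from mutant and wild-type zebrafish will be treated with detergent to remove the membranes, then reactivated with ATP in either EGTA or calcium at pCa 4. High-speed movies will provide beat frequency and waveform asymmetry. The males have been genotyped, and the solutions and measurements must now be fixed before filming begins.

A quick experiment could wrongly conclude that calcium arrests these flagella, when the solution simply holds too much ATP. Raising ATP speeds the beat but reactivates fewer sperm, especially in calcium. At pCa 4, even 150–200 µM can abolish beating while some EGTA controls still move. We will therefore choose ATP in calcium.

1. The base will contain 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40.
2. Sperm will be demembranated in 20 volumes of base with 0.1 mM EGTA, kept on ice and used within an hour.
3. They will be reactivated in 10 volumes of base with ATP, 50 µM ADP and either 0.1 mM EGTA or 0.1 mM CaCl₂ (nominally pCa 4). ADP reduces variation in frequency.
4. Before collecting data, we will test 50, 100, 150 and 200 µM ATP in both solutions, scoring the fraction beating separately from frequency. Evidence for the exact cutoff is thin, so any buffer change will require a new series.
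5. We will use throughout the level giving the most steadily beating cells in calcium, probably near 50 µM, even though the beat is slower. If only calcium samples fail, we will lower ATP first.
6. Head-attached sperm with free flagella will be filmed at about 100 frames per second, and at least five frames spanning one cycle will be traced.
7. Each flagellum's pooled tangent angles will be fitted against arc length as θ(s) = κs + b, with |κ| measuring asymmetry. Residuals should oscillate symmetrically, and skew will prompt separate analysis of flagellar regions.

Wild-type sperm should beat almost symmetrically in EGTA, and more slowly and asymmetrically in calcium. We will compare that shift between genotypes and report each group's fraction beating. Frequencies will not be presented as physiological.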